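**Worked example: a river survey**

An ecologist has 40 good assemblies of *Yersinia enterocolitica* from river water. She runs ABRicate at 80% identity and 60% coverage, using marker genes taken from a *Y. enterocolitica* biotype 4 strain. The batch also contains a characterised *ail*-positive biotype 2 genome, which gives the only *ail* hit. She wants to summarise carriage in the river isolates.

She can report that *ail* was not detected in any of the 40. Such negatives are doubtful when a database may represent the gene with another species' version. VFDB at these thresholds can miss all *Y. enterocolitica* carriers while recognising other virulence genes and *Y. pseudotuberculosis ail*, which calls for a same-species control and annotation. Here, however, the reference comes from the species under study, and a known carrier was detected. The ordinary reading stands. She states the count, reference, thresholds and control result, without inferring that the isolates are harmless.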